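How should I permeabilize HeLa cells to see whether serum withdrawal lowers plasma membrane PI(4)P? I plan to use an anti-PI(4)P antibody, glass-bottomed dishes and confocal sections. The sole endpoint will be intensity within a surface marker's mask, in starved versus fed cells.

Your choice of preparation will determine which parts of the target are visible. Accepting a partial view is costly when a question spans compartments and another tool could show them together. With PI(4)P, the antibody custom of using saponin for the surface and digitonin for the Golgi forfeits within-cell comparisons. Recombinant SNAP-P4C needs no such division, since it labels both pools and endosomes in ice-cold 0.5% saponin after warm paraformaldehyde and glutaraldehyde fixation.

Your endpoint, however, lies entirely within the surface mask. The antibody will largely miss the Golgi, but you would exclude that signal anyway. Use its standard saponin protocol for the plasma membrane, and stain the fed and starved dishes side by side.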